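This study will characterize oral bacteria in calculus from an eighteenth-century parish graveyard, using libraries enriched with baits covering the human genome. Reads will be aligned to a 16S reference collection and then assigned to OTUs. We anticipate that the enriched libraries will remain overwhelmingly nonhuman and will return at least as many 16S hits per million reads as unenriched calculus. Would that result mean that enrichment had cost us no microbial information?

**Interpretation.** We will not draw that inference. Both observations are expected even though the capture workflow approximately halves the fraction of apparent 16S reads that calculus libraries contribute to OTUs. The mechanism is unresolved, and the decline may reflect fewer usable reads, more unassignable reads or both.

**Primary measure.** Several libraries will be sequenced in their enriched and unenriched states, subsampled to matching totals, and passed through one pipeline. We will record unique apparent 16S reads and unique assigned reads, each per million reads sequenced before duplicate removal. No shotgun assignment rate will be applied to enriched data.

**Community comparison.** Rarefaction depth will be set from assigned counts. Overall phylum proportions are expected to be similar at equal depth. Finer ranks will be compared within pairs before being reported.

**Decision rule.** If assigned yield is maintained while the assignment rate drops, we will treat the 16S count as inflated and keep the planned depth. If assigned yield declines, we will report a real loss, try additional sequencing scaled to it, and continue only where unique assigned reads increase.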